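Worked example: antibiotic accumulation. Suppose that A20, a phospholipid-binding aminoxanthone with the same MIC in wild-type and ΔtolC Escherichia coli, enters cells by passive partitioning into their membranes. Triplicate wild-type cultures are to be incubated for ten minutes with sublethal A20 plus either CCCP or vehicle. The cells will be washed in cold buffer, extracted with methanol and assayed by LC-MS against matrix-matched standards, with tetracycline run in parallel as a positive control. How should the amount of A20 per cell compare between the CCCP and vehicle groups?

CCCP collapses the proton motive force, so it affects uptake or export that depends on that gradient. Passive partitioning into phospholipid depends mainly on drug concentration, lipid affinity and the amount of accessible membrane, none of which should change much in ten minutes.

You might worry that CCCP also disables proton-driven pumps, raising retention or masking a fall in uptake. For that to matter, efflux would have to remove A20 at a rate comparable to its passive escape. The unchanged MIC in ΔtolC argues against substantial export through the main multidrug systems. MIC steps can hide a difference of less than about twofold, and TolC-independent pumps exist, but nothing here points to a large contribution. Under your premise, there is also no energy-dependent uptake for it to mask.

A protonated amine could make some A20 respond to the membrane potential or pH gradient. That would chiefly affect the free aqueous pool, which is probably small beside the lipid-bound pool for this compound, so I would expect a minor shift at most.

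You should therefore find about the same amount of A20 per cell with CCCP and vehicle, giving a ratio near one. Tetracycline uptake depends on the pH gradient and should fall with CCCP, provided your strain lacks a dedicated tetracycline pump. A clear tetracycline response alongside unchanged A20 would show that the treatment worked and support energy-independent accumulation.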